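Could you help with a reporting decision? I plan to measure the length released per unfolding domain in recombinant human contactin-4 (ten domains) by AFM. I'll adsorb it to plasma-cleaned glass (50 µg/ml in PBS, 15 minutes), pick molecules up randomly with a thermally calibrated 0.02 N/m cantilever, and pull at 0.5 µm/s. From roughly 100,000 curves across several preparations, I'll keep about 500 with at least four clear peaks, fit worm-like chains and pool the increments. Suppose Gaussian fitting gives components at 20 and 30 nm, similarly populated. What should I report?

Let's start with what we measure. Each unfolding adds previously folded chain to the tether, and the difference between successive worm-like chain fits gives that added contour length.

Could weak attachment or partial stretching distort it? Random pickup changes the starting length and number of peaks, but the starting length cancels when we subtract. Early detachment mostly costs us events. Desorption or multiple tethers can add false peaks, but to create one of these components they would have to supply about half our events at a consistent spacing. With four clear peaks required, scattered background is much likelier, provided we don't count final detachment as unfolding.

Do two lengths make structural sense? Contactin-4 has four fibronectin type III domains and six Ig domains. Roughly 95 residues at 0.36 nm each, minus 4 nm of folded length, gives 30 nm. The Ig domains have disulfides that remain intact in PBS and shield part of the chain, so they should release less.

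We should report two contour-length increments, about 20 and 30 nm, with their widths, uncertainties, proportions and the nonreducing pulling conditions. The longer fits complete fibronectin domain unfolding, while the shorter could reflect disulfide-limited Ig unfolding or an intermediate. We should label those assignments as interpretations.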